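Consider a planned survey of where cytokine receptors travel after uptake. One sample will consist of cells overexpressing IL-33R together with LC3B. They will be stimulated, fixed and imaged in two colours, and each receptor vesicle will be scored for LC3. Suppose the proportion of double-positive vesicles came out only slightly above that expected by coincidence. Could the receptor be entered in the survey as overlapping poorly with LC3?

An image containing n receptor vesicles, of which m coincide with LC3, gives an observed fraction m/n. Unrelated spots sometimes land together, so that fraction includes a chance contribution. Shifting one channel breaks the true pairings and gives an estimate, c, of this background. When m/n lies close to c, little overlap is present at fixation.

A second treatment is worth adding if it can lift m/n well clear of c. This happens for IL-10RB in engineered mouse fibroblasts. IL-10 alone gives barely any overlap there, but bafilomycin A1 pretreatment makes it substantial with full-length ATG16L1, perhaps by prolonging short encounters. Genotype comparisons for that receptor therefore need the drug.

The present sample contains overexpressed IL-33R, which overlaps poorly with LC3 both with and without bafilomycin. Whatever the drug does for IL-10RB, it would supply no useful extra signal here, and the straightforward reading holds. Leave it out, calculate m/n and c for each cell, and, given the values supposed, enter IL-33R as overlapping poorly with LC3.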